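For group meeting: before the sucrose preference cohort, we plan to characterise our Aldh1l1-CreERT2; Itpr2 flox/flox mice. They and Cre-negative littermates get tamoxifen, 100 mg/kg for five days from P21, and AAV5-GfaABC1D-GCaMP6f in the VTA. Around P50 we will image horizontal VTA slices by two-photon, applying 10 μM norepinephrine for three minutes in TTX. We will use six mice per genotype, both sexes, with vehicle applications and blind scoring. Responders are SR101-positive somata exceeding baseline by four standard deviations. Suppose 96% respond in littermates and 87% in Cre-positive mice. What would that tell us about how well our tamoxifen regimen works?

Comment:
It would be tempting for us to read a fall from 96% to 87% as deletion in about a tenth of astrocytes. That arithmetic requires every cell that loses Itpr2 to stop crossing our threshold, so we should ask what else could keep it responding.

Could we be scoring the wrong cells? SR101 can enter oligodendrocytes, but a responder must also express GCaMP from an astrocyte promoter, so contamination could hardly supply 87%. Could old receptor linger? We have about 25 days after the last injection, which should allow substantial turnover, although a remnant could still respond to strong stimulation. Drift and spontaneous events might cross threshold during three minutes, but our vehicle applications will reveal that.

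The harder issue is that an astrocyte without IP3R2 is still capable of calcium signalling. It keeps its adrenergic receptors, calcium entry pathways and whatever IP3R1 and IP3R3 it expresses. We expect deletion to remove most of the large, fast somatic rise, but three minutes of 10 μM norepinephrine gives smaller, slower signals plenty of opportunity, and TTX does not block those routes. That expectation is tentative, as labs disagree on whether even wild-type VTA astrocytes respond clearly to norepinephrine. On a quiet baseline, four standard deviations can be a tiny change. A cell that has lost nine tenths of its response could therefore count exactly like an intact one. Our littermates show what no deletion looks like, but nothing here shows what complete deletion looks like in the VTA, and six mice with blind scoring cannot supply that missing reference.

So those percentages would tell us very little about the regimen, since both poor and excellent recombination could produce them. We can be confident of that ambiguity, although residual signalling remains only a risk. We should keep the dosing for now, compare response amplitudes per mouse from the same recordings, and judge deletion by IP3R2 staining in identified VTA astrocytes against littermates. Widespread protein loss with much smaller responses would justify starting sucrose preference, while retained protein and normal amplitudes would justify revisiting tamoxifen.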